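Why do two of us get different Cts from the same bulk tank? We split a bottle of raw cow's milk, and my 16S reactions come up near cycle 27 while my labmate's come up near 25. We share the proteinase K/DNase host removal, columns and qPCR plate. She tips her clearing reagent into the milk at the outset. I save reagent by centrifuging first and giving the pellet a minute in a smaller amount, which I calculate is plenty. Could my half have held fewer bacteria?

**Best answer:** Gaps like this arise when untreated milk is centrifuged and casein clots with the cells. Assuming your reagent is EDTA, having enough on paper doesn't make a brief pellet soak equivalent. Leftover casein probably hinders host depletion's proteinase K step. The signal ratio is (1 + E)^ΔCt, so at efficiency E near 1, identical milk can look fourfold poorer.

Before spinning, combine 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE. Support for this is modest, so split another bottle and see whether your gap closes.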